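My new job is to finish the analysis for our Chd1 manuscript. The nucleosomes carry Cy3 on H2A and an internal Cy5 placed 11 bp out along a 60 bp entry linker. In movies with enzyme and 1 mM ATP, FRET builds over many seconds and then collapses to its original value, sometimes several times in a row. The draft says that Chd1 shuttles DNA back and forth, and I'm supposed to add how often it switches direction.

A switching frequency taken straight from these movies could credit Chd1 with reversals that are really slips caused by our label. Cy5 has to enter the tightly wrapped core and may obstruct sliding there. Even the slow build-up doesn't prove motor activity, because binding without ATP can give about half the rise and reset about as often. Here is my plan.

1. The gel comes first. I'll run native sliding assays on this exact construct, an unlabelled version and an exit-labelled version, with identical linkers and conditions. I'll compare product positions and calculate fraction shifted = product intensity / total nucleosome intensity. A deficit confined to the entry label implicates the dye.
2. I'll image nucleosomes alone, with Chd1, with Chd1 and a non-hydrolysable analogue, and with Chd1 and ATP. Using one octamer labelling class and excluding blinks and bleaches, I'll compare peak heights and reset frequencies. Hydrolysis gets credit only for what exceeds the controls.
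3. I'll examine each fall. A sudden return to baseline after a slow climb, especially when repeated, fits slipping better than travel past Cy3.
4. If the label hampers sliding, I'll write that DNA is drawn inward and that resets may be dye-induced abortive attempts, with no claim of intrinsic bidirectionality or processivity. If the draft circulates before the controls exist, it must carry both the dye and binding caveats.
5. I'll measure productive steps with an exit-side dye, keeping the entry linker long, since a very short one may allow only binding-sized changes.
6. I'll change the dye or its attachment and see whether gel sliding and resets change together. Just moving it outward won't settle anything, as obstruction and continued travel both predict a similar, later peak.

Obstruction is documented for only one enzyme and label position, other labs report mixed outcomes, and a steric cause is unproven. If our construct slides normally and resets require ATP, true reversal or passage beyond Cy3 remains reasonable.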